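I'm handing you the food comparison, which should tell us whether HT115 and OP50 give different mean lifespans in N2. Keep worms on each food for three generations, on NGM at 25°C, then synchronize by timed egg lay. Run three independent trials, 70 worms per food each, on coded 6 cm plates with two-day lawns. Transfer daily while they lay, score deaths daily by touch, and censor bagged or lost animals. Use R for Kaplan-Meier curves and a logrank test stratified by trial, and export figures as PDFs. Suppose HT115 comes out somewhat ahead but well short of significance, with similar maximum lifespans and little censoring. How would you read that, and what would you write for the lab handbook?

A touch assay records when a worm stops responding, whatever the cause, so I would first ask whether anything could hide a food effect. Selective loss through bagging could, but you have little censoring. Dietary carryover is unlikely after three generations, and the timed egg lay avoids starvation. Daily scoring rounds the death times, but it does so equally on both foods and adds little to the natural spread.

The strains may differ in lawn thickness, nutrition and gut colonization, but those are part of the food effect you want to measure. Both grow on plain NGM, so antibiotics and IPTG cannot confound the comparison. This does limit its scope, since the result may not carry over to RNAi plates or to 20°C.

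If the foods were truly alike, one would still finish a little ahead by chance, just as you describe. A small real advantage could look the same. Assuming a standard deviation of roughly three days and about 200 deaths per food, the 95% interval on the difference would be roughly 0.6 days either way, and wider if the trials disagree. Could the means differ by much more than that while logrank stays nonsignificant? They could, because logrank adds up observed minus expected deaths with equal weight at every death time. If OP50 kills more young adults but its survivors last as long or longer, the early excess is offset by a late deficit. Foods that differ in colonization and nutrition need not act equally at all ages, and a higher mean with a similar maximum fits that pattern, though it doesn't prove it. I would therefore read your result as unresolved.

Before starting, I would make the generalized Wilcoxon test primary, since it emphasizes early deaths. In R that is survdiff with rho = 1, still stratified by trial, with logrank reported beside it. I would also plot daily mortality on a log scale and look for early separation in each trial. If the data were already in, I would label this post hoc and confirm it in a new trial.

My entry would read: "For N2 at 25°C, means were [X] days on HT115 and [Y] on OP50 (difference [D, 95% interval]; Wilcoxon p = [P]; logrank p = [Q]). Early mortality [was/was not] consistently lower on HT115. Do not swap foods on the strength of the logrank result."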